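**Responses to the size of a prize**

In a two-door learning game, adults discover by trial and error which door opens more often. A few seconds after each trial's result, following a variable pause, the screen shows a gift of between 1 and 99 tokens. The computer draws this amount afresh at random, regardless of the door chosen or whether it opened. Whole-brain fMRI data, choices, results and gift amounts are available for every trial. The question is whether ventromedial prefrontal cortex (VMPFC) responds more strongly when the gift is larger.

Before interpreting a value regressor, ask what else rises and falls with it. For the learned value of a chosen door, the answer includes confidence. Both grow out of the same history of successes, and both may be related to VMPFC activity. A claim about that kind of value would require a confidence rating after each choice, entered alongside chosen value in a single model with both z-scored.

The quantity of interest here, however, comes from a random number generator. A player who feels sure of a door has the same prospects of a large gift as one who is guessing, and the gift says nothing about whether the choice was right. Any confidence signal therefore adds some noise but does not systematically bias the gift coefficient. The existing data are sufficient, and the conventional analysis is appropriate.

First, create regressors for the appearance of the doors, the response, the result and the gift. Modulate the response by its side and the result by whether the door opened, so that these sources of variation are accounted for.

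Second, subtract each run's mean from the gift amounts and use them to modulate the gift event. The unmodulated event then captures the average response to a gift, while the modulator captures the change per token.

Third, apply haemodynamic convolution, add movement parameters and a high-pass filter, and estimate the model for each player. Inspect the design matrix as you normally would. The random draw and variable pause should leave the gift modulator with little overlap with earlier events.

Fourth, average its coefficient over a VMPFC mask fixed in advance, and compare the group mean with zero using a one-sample t-test.

A slope reliably above zero means that larger gifts evoke greater VMPFC activity. Describe it as an effect of the amount received, since that is the variable that was randomised.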